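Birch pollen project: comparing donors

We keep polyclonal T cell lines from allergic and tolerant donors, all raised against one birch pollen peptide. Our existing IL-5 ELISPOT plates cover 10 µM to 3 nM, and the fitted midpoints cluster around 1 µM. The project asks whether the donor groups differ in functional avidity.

Reporting "no difference" now could overlook a highly sensitive minority, because midpoints follow the bulk of responding cells.

1. Retitrate to about 10 pM, since sensitive clones reveal themselves as a tail where the others have stopped responding.
2. Record each line's lowest dose still giving twice the no-peptide count, before subtraction, and compare groups on that. It captures what a single sigmoid smooths away.
3. Check that backgrounds match and that tails remain when plotted as percentages of each line's peak, because a bigger response alone lowers the last positive dose.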